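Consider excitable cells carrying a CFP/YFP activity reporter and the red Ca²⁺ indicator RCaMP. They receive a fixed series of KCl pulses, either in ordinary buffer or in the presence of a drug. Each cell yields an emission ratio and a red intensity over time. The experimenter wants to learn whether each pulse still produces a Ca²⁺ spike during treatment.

Fluorescence follows indicator occupancy, which at concentration C is roughly θ = Cⁿ/(Kdⁿ + Cⁿ). A spike's signal therefore scales with θ(peak) − θ(rest).

For illustration, take n = 2 and a rise from 50 to 150 nM. With Kd = 1 μM, typical of early RCaMPs, θ moves from 0.002 to 0.022. With YC-Nano50's Kd of 50 nM, it moves from 0.50 to 0.90. One event spans 2% or 40% of the range. This probably explains why H89 can flatten RCaMP in MIN6 cells that still spike, although direct interference has not been excluded.

It follows that YC-Nano50 should decide whether spikes occur. Since it uses CFP and YFP, it belongs with RCaMP in parallel cells lacking the activity reporter. Apply identical pulses with and without continuously present drug. Normalize background-subtracted yellow/cyan and red signals to baseline, verify that both follow control pulses, and score reversible, pulse-locked ratio increases exceeding buffer-only changes.

Finally, θ cannot exceed one. Similar peaks therefore cannot establish equal amplitudes, and a flat ratio is informative only if the sensor is unsaturated at rest.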